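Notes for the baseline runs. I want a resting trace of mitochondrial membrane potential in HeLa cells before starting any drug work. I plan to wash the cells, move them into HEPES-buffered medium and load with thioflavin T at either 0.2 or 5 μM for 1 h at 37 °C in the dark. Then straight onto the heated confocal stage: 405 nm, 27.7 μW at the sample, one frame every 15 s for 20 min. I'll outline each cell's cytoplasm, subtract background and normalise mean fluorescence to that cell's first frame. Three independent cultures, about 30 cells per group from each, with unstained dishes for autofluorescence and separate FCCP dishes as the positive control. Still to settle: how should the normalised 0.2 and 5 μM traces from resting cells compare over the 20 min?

I'll start with where the dye goes. ThT is a permeant cation, so polarised mitochondria can concentrate it by hundreds of times or more. A 5 μM bath could give something approaching millimolar levels in the matrix, with roughly 25 times less at 0.2 μM. Normalising cancels that difference only if the dye is a passive observer.

Once illuminated, it may not be. Excited ThT can sensitise oxidative damage right beside the inner membrane. My 27.7 μW sounds gentle, but over a field roughly 100 to 200 μm wide, 81 scans of a second or so deliver about 5 to 20 J/cm² of violet light. Unstained cells would probably tolerate that, but heavily loaded mitochondria are likely to depolarise. Neither my unstained nor my FCCP dishes test this combination of dye and light.

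Where would released dye go? It first enters the cytosol, which is still inside my outline, and then the nucleus or medium. ThT becomes bright when binding restricts its rotation, so it can light up on cytoplasmic RNA and nucleoli. My mean could therefore hold up or even rise while the potential collapses. Bleaching and continued uptake could add drift at either concentration, but would not explain that redistribution.

So I don't expect the traces to overlay. The 0.2 μM trace should be dim but comparatively flat, with staining remaining mitochondrial. At 5 μM I expect imaging-induced depolarisation and a changing trace, quite possibly rising as diffuse and nucleolar staining develops, although its direction needs measuring. I'll use 0.2 μM for the baseline, provided it clears autofluorescence and responds to FCCP, and measure mitochondrial and nuclear signals separately. At 20 min I'll also compare scanned and previously unlit fields at both concentrations, using TMRM in a pilot to confirm which have kept their potential.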